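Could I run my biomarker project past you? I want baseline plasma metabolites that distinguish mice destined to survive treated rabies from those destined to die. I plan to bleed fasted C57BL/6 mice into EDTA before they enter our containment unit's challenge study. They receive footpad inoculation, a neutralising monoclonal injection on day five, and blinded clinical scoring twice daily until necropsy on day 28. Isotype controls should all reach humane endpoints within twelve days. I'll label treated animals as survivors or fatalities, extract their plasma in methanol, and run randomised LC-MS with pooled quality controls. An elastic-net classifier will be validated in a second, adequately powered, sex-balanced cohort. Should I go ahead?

A classifier can only be as good as its labels, so we should follow both the plasma and the mice. The plasma looks fine. We collect it before challenge, so neither infectious virus nor early disease complicates it. Fasting, consistent EDTA collection and pooled controls cover the main analytical worries. Failed inoculation could create false survivors, but uniform disease in the isotype controls would make that unlikely.

The calendar needs more thought. A 28-day window suits untreated rabies, where disease runs quickly and a mouse still alive has almost certainly escaped it. Antibody changes that relationship. By day five, virus may already be in the spinal cord or brain, which circulating antibody reaches poorly. Treatment can then slow or contain infection without clearing it, leaving room for disease weeks later, though labs have had mixed results on this. Controls reaching endpoints within twelve days tell us nothing about that tail in treated animals.

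Our day-28 survivors could therefore mix recovered mice, stable carriers and mice heading for a late death, and necropsy removes our chance to see which is which. We might learn metabolites that predict the pace of disease while calling them markers of survival. A second cohort with the same cutoff could reproduce the mistake. We also need both outcomes in useful numbers, and nothing stated shows that this dose on day five gives such a split.

I would go ahead only after a treated pilot followed for roughly two to three months, with terminal brain and spinal cord testing for virus, to establish the outcome split and when deaths stop. We should then set the labelling day for both cohorts beyond that plateau, keeping day 28 if it holds up. I am fairly sure late disease is a risk worth checking, though unsure how common it will be with your strain and antibody.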